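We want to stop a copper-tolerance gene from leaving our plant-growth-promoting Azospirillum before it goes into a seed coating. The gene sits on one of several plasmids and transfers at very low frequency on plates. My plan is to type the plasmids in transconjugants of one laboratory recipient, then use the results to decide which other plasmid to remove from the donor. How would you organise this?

Use several recipients before choosing. One strain might show only the gene's own replicon, while another reveals it joined to a helper. Portion each of four independently grown donor cultures among all the strains, and type colonies by plasmid size and PCR. Products that follow the culture call for more independent matings. Products that follow the recipient need reporting strain by strain.

A replicon arriving alone doesn't prove self-transfer. In a plasmid-free host, test the gene's plasmid by itself, with each suspected helper, and with that helper's transfer-defective version. Transfer only with the working helper shows dependence.

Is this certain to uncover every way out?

No. Several recipients can agree while an untried one gives another product. The effect is also established only for one Salmonella donor's plate matings, and results vary between labs, so these crosses are your check for Azospirillum.

Remove a plasmid if the dependence test implicates it, repeat the matings with the cured donor, and limit any containment claim to those recipients and your detection limit.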